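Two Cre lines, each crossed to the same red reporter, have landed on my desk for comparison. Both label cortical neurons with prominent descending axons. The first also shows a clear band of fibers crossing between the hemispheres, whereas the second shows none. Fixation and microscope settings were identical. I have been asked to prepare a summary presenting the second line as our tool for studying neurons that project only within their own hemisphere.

The first line is tempting as a positive control, but it only tells me that a dense crossing band is visible. The descending axons in the second line are bundled too. Neither tests whether this reporter reveals thin fibers traveling alone, and those could make up an entire pathway.

I will hold the summary and trace the second line directly. Each mouse gets a strong Cre-dependent green label in just one hemisphere, so that anything green opposite must have traveled there. AAV2-CAG-Flex-ArchT-GFP at 200 nL, left for three to four weeks, is a reasonable first attempt. I will vary the source area, include large injections, and read each negative against the size of its injection.

After checking that infected cell bodies are also red and have the right layer and side, I will work through serial sections of the opposite cortex and callosum. Cortical branches count even if I never catch the crossing.

I cannot predict the outcome, since support for this concern comes from a single line. Until I have looked, I will list contralateral output as unresolved.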